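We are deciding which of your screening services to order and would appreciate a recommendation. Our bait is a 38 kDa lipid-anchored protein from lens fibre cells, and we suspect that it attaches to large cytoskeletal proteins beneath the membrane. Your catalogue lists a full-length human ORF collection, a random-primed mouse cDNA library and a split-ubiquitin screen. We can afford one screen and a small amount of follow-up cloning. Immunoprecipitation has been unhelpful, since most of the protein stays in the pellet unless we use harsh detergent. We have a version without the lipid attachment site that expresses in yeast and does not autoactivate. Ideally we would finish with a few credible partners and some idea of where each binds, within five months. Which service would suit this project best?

We recommend the random-primed mouse cDNA library, screened with your unanchored bait. Large cytoskeletal proteins usually work better as fragments, and overlapping clones map the binding region as you go. Check the source tissue first, since lens-specific partners such as filensin and phakinin need lens or eye material.

- The ORF collection suits smaller partners, but underrepresents very large proteins and provides no mapping.
- Split-ubiquitin would be preferable if binding required the membrane, so it is your fallback.

Allow roughly three months for screening and two for follow-up. Prioritise lens-expressed partners recovered as several independent, in-frame fragments, then clone the shared region of the best three to five. Keep an original clone alongside, especially for a β-spectrin, where rounding out to whole domains can suppress binding by restoring the first helix of the second calponin homology domain. Retest these against an unrelated bait, because coiled coils and partial domains can be sticky, and confirm by recombinant pull-down, which avoids your solubility problem.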